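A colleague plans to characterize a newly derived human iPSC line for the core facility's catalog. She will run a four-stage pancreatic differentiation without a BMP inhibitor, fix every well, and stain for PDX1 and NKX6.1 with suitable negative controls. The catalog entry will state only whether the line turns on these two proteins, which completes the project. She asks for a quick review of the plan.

Double-positive nuclei appear when differentiating cells switch on both transcription factors and the antibodies detect them. Without BMP inhibition, such cells can also express intestinal CDX2 and go on to make very few beta-like cells, so the count is inadequate for approving a beta cell production protocol.

Her entry, however, reports only whether the line expresses PDX1 and NKX6.1. The stain answers that directly, and the answer holds whether or not CDX2 is present. She needs no third marker, induction well or Noggin arm, and should run the double stain as written.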